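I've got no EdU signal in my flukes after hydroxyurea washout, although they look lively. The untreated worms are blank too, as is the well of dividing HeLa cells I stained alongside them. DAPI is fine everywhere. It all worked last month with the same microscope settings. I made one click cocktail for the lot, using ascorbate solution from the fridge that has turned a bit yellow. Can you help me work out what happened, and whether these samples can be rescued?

Oxidised ascorbate is almost certainly the culprit. Yellowing means it has degraded, so it can't generate the copper(I) the click reaction needs. The blank HeLa cells point to the shared cocktail, so you can't judge fluke recovery yet.

The samples are probably rescuable because the incorporated EdU should still be unreacted. Unmount if necessary and wash well in PBS with Triton. Dissolve fresh ascorbate at 100 mM, add it last to a new cocktail at your usual concentration, and use within 15 minutes. Replace the powder if that is discoloured too.

Restain the HeLa well first, for 30 minutes in the dark, then the flukes if it works. If it stays blank, try fresh dye azide and copper, then check the EdU stock and pulse, since missing incorporation would mean relabelling live worms.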